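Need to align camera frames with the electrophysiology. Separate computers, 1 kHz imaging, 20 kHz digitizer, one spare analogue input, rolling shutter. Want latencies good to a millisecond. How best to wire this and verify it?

Record the camera's exposure output on the spare analogue input, so that everything shares the digitizer's clock. Start the digitizer first, run the camera, and stop the digitizer last. Threshold the pulses at half height to time every frame to 50 µs. Don't rely on a single start trigger, since clocks differing by 50 ppm drift 3 ms per minute.

Check the output on a scope. At 1 kHz it may stay almost continuously high, while an "all rows exposing" signal may vanish. Choose a per-frame pulse at least 200 µs wide, find out which event it marks, and minimize input filtering.

The rolling shutter can use up most of your error budget. Assign each row the first row's exposure start, plus its readout delay, plus half the exposure. Some sensors read outward from the centre. Alternatively, strobe the illumination while all rows are exposing, if you can spare the light.

To verify, drive an LED under the objective from a digitizer output, using irregularly spaced 5 ms flashes throughout a full-length recording. Partially lit frames give subframe timing. Compare top, middle and bottom rows, early and late, aiming for agreement within 0.2 ms.

Finally, allow for the amplifier's filter delay, roughly 0.3 ms for a 1 kHz four-pole Bessel, and compare pulse and frame counts every run to catch dropped frames.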